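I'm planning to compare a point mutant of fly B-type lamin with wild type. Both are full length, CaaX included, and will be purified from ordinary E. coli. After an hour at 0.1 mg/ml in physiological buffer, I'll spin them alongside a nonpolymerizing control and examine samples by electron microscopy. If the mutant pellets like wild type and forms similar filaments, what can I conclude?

Best answer: A normal-looking mutant raises the question of whether something else is doing the lost function's work. In animal cells, the CaaX motif acquires a farnesyl anchor, which can make a poorly assembling lamin look properly placed and immobile.

That requires the lipid and a membrane to hold it. E. coli doesn't farnesylate proteins, and your reaction has no membranes, so read the result at face value. Spin at 12,000 g for 20 minutes and compare soluble fractions. With the control staying soluble and microscopy confirming filaments, you can conclude that the mutation causes no detectable assembly defect under those conditions.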